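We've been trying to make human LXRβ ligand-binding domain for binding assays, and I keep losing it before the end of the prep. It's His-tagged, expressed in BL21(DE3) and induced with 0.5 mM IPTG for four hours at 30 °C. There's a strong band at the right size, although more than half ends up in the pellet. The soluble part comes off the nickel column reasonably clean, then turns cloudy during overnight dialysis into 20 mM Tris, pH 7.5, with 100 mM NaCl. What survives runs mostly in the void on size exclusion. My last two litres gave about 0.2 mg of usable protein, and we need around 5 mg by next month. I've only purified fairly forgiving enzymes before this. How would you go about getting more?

My best bet is that the empty domain is unstable, and low-salt dialysis finishes it off. I'd express it colder, keep it in salt and glycerol, and drop the dialysis.

Induce at an OD600 of about 0.6 with 0.1 mM IPTG and grow overnight at 16 to 18 °C. Lyse in 50 mM Tris pH 8, 300 to 500 mM NaCl, 10% glycerol, 1 mM TCEP and 20 mM imidazole. Take the nickel eluate straight onto size exclusion that day, in the same buffer without imidazole. Keep it cold and below about 2 mg/ml, then snap-freeze aliquots.

A ligand often helps greatly, so try 10 µM T0901317 in the culture and buffers. The catch is that it's hard to remove and will interfere with binding assays. If you need empty protein, try a two to threefold excess of an SRC-1 or SRC-2 coactivator peptide instead, bearing in mind that it can shift ligand affinities.

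Before scaling up, split one litre's eluate between the new buffer alone, with peptide and with ligand. Leave them overnight, spin, and compare size exclusion profiles. Then grow enough of the winner to cover 5 mg, probably four to eight litres.

If yields stay poor, check that your construct spans roughly residues 215 to 461, and try a His-MBP fusion or coexpression with the RXRα ligand-binding domain. Order those constructs now, given your deadline.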